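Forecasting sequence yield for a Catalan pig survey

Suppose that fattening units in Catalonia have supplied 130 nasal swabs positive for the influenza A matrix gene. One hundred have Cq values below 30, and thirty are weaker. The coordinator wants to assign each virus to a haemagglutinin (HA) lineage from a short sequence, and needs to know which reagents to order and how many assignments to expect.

The usual choice is a universal HA pair, with yield predicted from Cq, but this overlooks whether the primers bind. A sequence requires both sufficient template and adequate fit. Treating these as roughly independent gives

yield ≈ N × t × Σ(pᵢ × fᵢ),

where N counts swabs, t is the fraction with enough template, pᵢ is lineage i's share, and fᵢ is its chance of being primed.

Cq informs only t. Primers validated mainly on avian viruses may have low f for the common swine lineages, so most swabs fail even when t approaches one. Adding degeneracy broadens coverage but dilutes each matching primer. Separate pairs let you raise each f individually.

Therefore, align recent Iberian avian-like H1, human-like H1, pandemic H1 and H3 sequences separately. Fit a barely degenerate pair to each, especially at the 3′ ends, spanning 180–230 bases over the cleavage site. Pool them at 0.2 µM per primer for one-step RT-PCR, then sequence.

Template now becomes the main limit. Rough planning rates give 100 × 0.9 + 30 ÷ 6 ≈ 95 assignments, about three quarters. Both the rates and the mismatch explanation are provisional, so test each lineage before committing.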